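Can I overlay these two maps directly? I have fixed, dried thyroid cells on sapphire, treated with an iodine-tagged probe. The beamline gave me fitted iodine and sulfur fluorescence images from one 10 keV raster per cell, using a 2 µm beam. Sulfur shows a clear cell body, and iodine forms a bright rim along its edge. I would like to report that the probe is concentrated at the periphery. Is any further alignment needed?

You can overlay them as they are. The time to worry is when an outline is scanned at about 5 keV and the label is scanned afterwards at higher energy. Even a fixed, dried cell can shrink during the first exposure, making surface label seem internal, and substrate marks cannot repair that. In such experiments, the label should be measured first.

Your two images came from one 10 keV raster. At every pixel, iodine and sulfur were extracted from the same spectrum, so the cell had no chance to change between them. They need no registration, and your clear outline makes an extra scan pointless.

Draw intensity profiles across several edges and compare the iodine peak with the fall in sulfur. If they coincide within about a beam width, report peripheral enrichment at that resolution, noting that the images are projections.

Should you ever add a 5 keV pass, compare photographs from before and after it, since labs disagree about whether shrinkage occurs. Your present overlay needs no such correction.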